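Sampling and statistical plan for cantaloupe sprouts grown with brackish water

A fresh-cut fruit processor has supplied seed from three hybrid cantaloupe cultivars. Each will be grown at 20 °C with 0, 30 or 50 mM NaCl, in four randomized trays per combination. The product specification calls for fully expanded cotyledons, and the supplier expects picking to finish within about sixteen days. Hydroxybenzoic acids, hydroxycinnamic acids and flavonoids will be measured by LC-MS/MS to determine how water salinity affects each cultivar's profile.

The sample will be one harvest cohort from one tray, and early and late material will never be combined. Meeting the same specification does not make sprouts chemically equivalent. A week's difference in readiness can outweigh these salt doses and alter the response to them. Salt may also swell the late cohort, which would shift a composite sample even if neither cohort's chemistry changed.

Before sowing, we will germinate about 200 seeds per cultivar to set harvest dates. Sowing rates will let the smaller cohort provide about 0.1 g of dry tissue per tray.

Harvests are provisionally set for days 6 and 14, with one or two additional days under salt. Only sprouts meeting the specification will be taken, and overgrown ones at the second harvest will be tallied and excluded. Should readiness prove continuous, daily picks will be assigned to predetermined windows.

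Every sample will comprise the same organs and will be counted, weighed, frozen, freeze-dried and reweighed on its own. Shoot and root lengths will be logged, as the cohorts may differ in build.

Each compound and class will be analyzed with salinity, cohort, cultivar and their interactions as fixed effects. Tray will be random, because paired cohorts share it. Conclusions will rest on salinity contrasts within cohort and cultivar, since summed phenolics can conceal opposing differences.

We will tabulate cohort shares and derive tray concentrations as C = (1 − w)E + wL, where E and L are early and late concentrations and w is the late proportion of dry mass. Substituting the matching control's w will reveal how much of an effect is due to altered proportions.

Cohort bundles germination speed, duration of exposure and possibly genotype, which this design cannot disentangle. Prior evidence is scant and cultivars may disagree, so future work will drop the split only for lots that develop together or whose cohorts prove alike in composition and response.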